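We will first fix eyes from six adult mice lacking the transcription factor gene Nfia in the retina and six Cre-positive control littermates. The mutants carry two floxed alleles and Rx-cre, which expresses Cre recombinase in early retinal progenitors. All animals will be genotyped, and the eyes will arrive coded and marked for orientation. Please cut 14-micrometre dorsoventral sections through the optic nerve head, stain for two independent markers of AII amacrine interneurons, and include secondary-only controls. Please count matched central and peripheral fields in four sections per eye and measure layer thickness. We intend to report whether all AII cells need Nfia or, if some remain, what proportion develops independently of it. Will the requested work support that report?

Counting AII cells with two markers should show how many are missing, but calling the survivors independent of Nfia assumes that they actually lost the gene. Did they? Genotyping establishes which alleles a mouse inherited, whereas deletion happens separately in each progenitor. If Rx-cre misses one or both alleles in a few early cells, those cells keep dividing and leave clones that can make ordinary AII cells. Suppose the mutants retain a tenth of the control count. That could mean a tenth of AII cells need no Nfia, or that all need it and about a tenth of progenitors escaped. Both markers would look the same either way.

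Could the distribution of survivors settle it? Escaped clones might form patches, but small clones can be scattered, and thin sections show clustering poorly. I would need to see NFIA protein in the individual cells. Mature AII cells normally express it, so the adult tissue should allow that test.

Might the cells be present but have switched off a marker? Two independent markers make that much less likely, and losing both would still mean that normal AII identity had failed. What about the retina thinning over time and distorting the counts? Matched fields through the optic nerve head, with thickness measurements, should reveal that and allow counts per length of retina. Cre toxicity doesn't trouble me either, since the controls also carry Cre.

As requested, the work can measure the loss of AII cells, but I am confident it cannot establish an Nfia-independent proportion, because any survivors may have escaped deletion. I would proceed with one addition, co-staining for NFIA alongside the AII markers, using control AII nuclei to confirm reliable detection. Survivors that contain NFIA should be scored as escapers. Only clearly negative survivors, expressed relative to control counts, support independence, and if escape proves widespread, that figure will be only a rough estimate.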